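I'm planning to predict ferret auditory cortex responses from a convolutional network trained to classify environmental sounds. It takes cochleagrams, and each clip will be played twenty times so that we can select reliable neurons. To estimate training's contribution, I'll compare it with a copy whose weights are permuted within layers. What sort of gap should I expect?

Most people would first ask about noisy neurons, but twenty repeats and your reliability screen address that.

I'd look harder at how you obtain the "before" condition, which is by disrupting the "after". Disruption needn't return a system to where it began. It can leave it somewhere worse, so that the distance travelled seems longer.

In speech networks predicting monkey cortex, permutation can destroy sound information that a freshly initialized network keeps, probably because the larger trained weights saturate units. I therefore suspect your gap will overstate what training contributes. The direct evidence is thin, and I can't give a size for ferrets or your classifier, since stimuli matter and activation functions and normalization may too.

To settle it, instantiate the architecture with its default initialization under several seeds, with the same cochleagram preprocessing and no trained weights or normalization statistics. Fit your regression to the cochleagram itself as well, using identical lags. Early untrained layers should come close to that fit, and a large deficit calls for a search for saturated or silent units. If the permuted and fresh copies score alike, the choice was harmless. Either way, quote the trained model's lead over the fresh copies.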